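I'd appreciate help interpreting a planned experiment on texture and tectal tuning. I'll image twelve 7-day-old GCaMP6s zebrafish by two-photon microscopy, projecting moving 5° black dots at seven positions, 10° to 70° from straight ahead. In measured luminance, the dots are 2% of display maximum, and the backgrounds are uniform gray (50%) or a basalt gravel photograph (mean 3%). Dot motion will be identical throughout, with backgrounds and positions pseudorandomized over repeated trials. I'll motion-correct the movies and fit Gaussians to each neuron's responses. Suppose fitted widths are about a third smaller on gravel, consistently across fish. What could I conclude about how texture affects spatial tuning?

Tectal neurons respond to a dot largely through its contrast with the surroundings, and a tuning width measured with calcium imaging depends on how strongly the cell is driven. With a weaker stimulus, inputs at the receptive field's edges fall below spike threshold while the centre still responds. GCaMP's nonlinearity can suppress those flanks further, so the fitted Gaussian narrows even if the underlying connections are unchanged.

Your 2% dot has a Weber contrast of −96% on gray, but only about −33% against the gravel's mean, and it may vanish over darker stones. The gravel is also roughly seventeen times dimmer, which changes retinal adaptation. These differences are large enough that they could plausibly account for the whole one-third narrowing. Randomization and consistency across fish cannot separate them from texture, because they accompany every gravel trial.

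You could therefore conclude that measured tuning is narrower on this dark gravel image, but you could not attribute that to texture.

Before imaging, rescale the photograph to a measured mean of 50%, keeping the stones along the dot's path well above the dot's luminance. Also add a uniform 3% background, giving you textured and uniform conditions at each light level, and compare response amplitudes as well as widths. If uniform 3% reproduces the narrowing, luminance and contrast are sufficient to explain it. If gravel narrows tuning relative to its luminance-matched uniform background, you have evidence for an effect of texture.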